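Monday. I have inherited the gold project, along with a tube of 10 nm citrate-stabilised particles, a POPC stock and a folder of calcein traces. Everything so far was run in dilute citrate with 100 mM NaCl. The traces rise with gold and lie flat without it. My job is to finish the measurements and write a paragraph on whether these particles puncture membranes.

These traces arise because concentrated calcein quenches itself and brightens on escaping. The NaCl is there to balance the dye osmotically, so every particle in that folder met a membrane in salt. Citrate gold can cause rapid leakage there and almost none in low salt. The blank would be flat whether gold acted alone or needed NaCl, so more replicates would settle nothing. Above all, I need a run in sucrose.

1. I will load one vesicle batch with 50 mM calcein in 3 mM citrate and remove free dye on a size-exclusion column equilibrated with buffered sucrose.
2. I will measure the loading solution's osmolarity and match a sucrose medium and a NaCl medium to it, with identical buffer and pH. I cannot simply use 500 mM sucrose, which has over twice the osmolarity of 100 mM NaCl.
3. I will record time courses in both media, with and without gold, at one particle-to-lipid ratio.
4. Sucrose might protect the membrane, so I will repeat with neither osmolyte, including a blank for osmotic leakage.
5. After Triton lysis, I will calculate percentage release as 100 × (F − Fblank)/(FTriton − Fblank), using each medium's own blank. Gold mixed with free calcein will reveal any quenching.
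6. I will examine binding and aggregation in each medium by electron microscopy, light scattering and the plasmon peak. Particles this small can cluster on membranes or become wrapped in tubes without releasing dye.

If gold causes release only in NaCl, my paragraph will say that leakage is salt-dependent. If it does so in both media, added salt is not required. Either way, the old traces remain relevant to physiological conditions.

I will leave the mechanism open. Ions may stiffen the bilayer so that particles make defects instead of bending it, but that is unproven, and aggregation could contribute.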